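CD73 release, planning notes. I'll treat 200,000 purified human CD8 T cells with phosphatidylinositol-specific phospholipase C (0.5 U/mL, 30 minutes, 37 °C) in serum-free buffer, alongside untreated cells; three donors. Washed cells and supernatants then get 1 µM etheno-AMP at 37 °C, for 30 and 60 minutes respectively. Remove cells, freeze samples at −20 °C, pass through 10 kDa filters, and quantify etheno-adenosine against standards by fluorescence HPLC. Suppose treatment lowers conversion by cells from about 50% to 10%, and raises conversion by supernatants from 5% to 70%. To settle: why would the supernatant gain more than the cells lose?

Your HPLC peak reports accumulated etheno-adenosine, whatever made it, so other phosphatases or spontaneous breakdown could contribute. To explain the rise, though, they would have to supply most of the treated supernatant's activity. Etheno-AMP is stable under these mild conditions, and the untreated supernatant limits handling background to about 5%. Alkaline phosphatase is also GPI-anchored, but CD73 should dominate hydrolysis of micromolar AMP on purified CD8 cells. A contaminant in the phospholipase could raise supernatant conversion, but would not explain the loss from washed cells. Without CD73 release, you would expect little reciprocal change. A phospholipase-only blank and the CD73 inhibitor APCP would confirm the attribution.

The more important issue is that the percentages are not directly comparable. The supernatants react for twice as long, and conversion slows as substrate is consumed. At 1 µM, below the usual Km of CD73, the reaction should be approximately first order, so activity is proportional to −ln(1 − fraction converted) divided by time.

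For the cells, 50% and 10% in 30 minutes give about 0.0231 and 0.0035 per minute, a loss of 0.020. For the supernatants, 5% and 70% in 60 minutes give about 0.0009 and 0.0201 per minute, a gain of 0.019. This comparison assumes equal reaction volumes and that each supernatant represents all 200,000 cells, so correct for any aliquoting or dilution. Enzyme could keep working in the supernatant until freezing or filtration, but brief, cold handling would add little to an hour at 37 °C.

On these numbers, the supernatant gains essentially what the cells lose. The apparent excess, 65 points against 40, comes from the longer incubation, and the result fits release of roughly 85% of the surface activity with little change in catalytic efficiency. There is no need to invoke activation on release. With matched 30-minute incubations, expect about 45% conversion in the treated supernatant.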